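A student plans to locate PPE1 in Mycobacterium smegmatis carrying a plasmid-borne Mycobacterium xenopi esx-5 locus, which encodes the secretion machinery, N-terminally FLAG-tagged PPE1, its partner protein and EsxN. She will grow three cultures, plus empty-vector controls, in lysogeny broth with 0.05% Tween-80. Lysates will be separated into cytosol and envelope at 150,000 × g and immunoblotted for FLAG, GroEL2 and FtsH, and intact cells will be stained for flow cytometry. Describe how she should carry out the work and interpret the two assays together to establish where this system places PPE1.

She should conclude that PPE1 is envelope-associated and surface-exposed if FLAG appears in the pellet and intact cells stain above empty-vector controls.

She should split each mid-log culture, lyse one portion, clear unbroken cells, ultracentrifuge and blot equivalent amounts of each fraction. GroEL2 should be mainly soluble and FtsH should pellet. The other portion should be stained unpermeabilised, gating on single cells that exclude a viability dye.

Pelleting alone cannot distinguish the two membranes or exclude aggregates, but antibodies cannot enter intact cells, so staining establishes surface exposure. Envelope signal without staining means that the tag is inaccessible, while exclusively cytosolic signal indicates no stable envelope association.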